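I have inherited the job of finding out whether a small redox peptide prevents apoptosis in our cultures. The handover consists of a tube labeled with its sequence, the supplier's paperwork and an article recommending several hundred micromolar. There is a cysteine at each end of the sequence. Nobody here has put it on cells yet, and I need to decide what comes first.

I should confirm that both ends are capped before borrowing that dose. Matching letters are not enough, since an acetylated, amidated peptide can protect while its free-ended counterpart harms cells. I will check the paperwork against the article's methods. If ours reads H- and -OH, I will expect toxicity at high doses and reorder it capped. That warning has little data behind it, so I will also try each form alone at 10–600 μM in our assay conditions. Only doses retaining roughly 90% viability or more will go into rescue experiments.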